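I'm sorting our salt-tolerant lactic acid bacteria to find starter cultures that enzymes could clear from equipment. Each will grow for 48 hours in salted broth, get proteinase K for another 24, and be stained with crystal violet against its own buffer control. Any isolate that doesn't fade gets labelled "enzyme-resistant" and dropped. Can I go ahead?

Isolates will differ in how much film they make, but comparing each with itself handles that. What gives me pause is equating "no paler" with "unaffected". A coating can be extensively cut, stay where it is, and bind more dye than before.

In bacteria of this sort, an established film can gain colour after protease, or after periodate, perhaps because its cells are loosened but not shed. Your rule would reject that isolate even if another enzyme could clear it.

Before starting, add DNase I wells for every isolate, with their own complete-buffer controls and blanks. You can dose the spent broth directly, since DNase can reduce staining even at 6% salt, and DNA may be what holds a two-day film together. How common this pattern is remains unknown, so record each response as lower, unchanged or higher. Count attached cells where it is higher, verify enzyme activity where it is unchanged, and drop nothing on the protease reading alone.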